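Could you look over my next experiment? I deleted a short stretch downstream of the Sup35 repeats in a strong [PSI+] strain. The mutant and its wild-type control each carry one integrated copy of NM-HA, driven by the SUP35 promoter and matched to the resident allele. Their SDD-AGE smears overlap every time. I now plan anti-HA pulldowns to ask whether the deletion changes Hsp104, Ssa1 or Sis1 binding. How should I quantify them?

Aggregates in these cells are built from both Sup35 and NM-HA, so their size reflects both proteins. The fragment can erase a deletion's size shift despite single-copy expression, the native promoter and a matched allele. Your overlapping smears therefore leave the deletion's own effect open, and the pulldowns could inherit the problem.

1. Start with SDD-AGE of wild type and mutant lacking NM-HA. Use a Sup35 antibody and confirm matched protein levels. This pair decides whether size changes.
2. For capture, make allele-matched, full-length Sup35 with HA between the M and C domains.
3. Run those strains beside the untagged pair. Keep the tag only if it reproduces the direction and rough size of any difference.
4. Heat lysate aliquots in SDS at 53°C and 100°C. The ratio of Sup35 entering a polyacrylamide gel, 53°C over 100°C, is the soluble fraction, s.
5. Express binding as co-captured chaperone / [captured Sup35 × (1 − s)].

Evidence for masking is limited to one deletion in one background, so your untagged pair may well overlap too.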